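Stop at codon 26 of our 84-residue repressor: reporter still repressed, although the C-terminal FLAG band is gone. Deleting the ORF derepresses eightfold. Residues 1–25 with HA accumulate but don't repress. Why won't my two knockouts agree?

My best bet is that your stop allele isn't a knockout, because residues 1 to 25 still repress. That peptide ends before the FLAG, so your blot can't see it. The HA result doesn't exclude it: nine extra residues on a peptide that short may disrupt folding or binding even though the fusion accumulates. This is unproven for your protein, so test the fragment untagged, since another tag could also inactivate it.

Alternatively, the RNA itself represses, as your stop leaves the transcript nearly intact whereas the deletion removes it. A downstream restart would retain FLAG, but remains possible because a product under 7 kDa is easily lost in transfer. Finally, the deletion may remove a DNA element or disrupt a neighboring gene.

The quickest way to separate these is to complement the deletion from another locus, at near-native expression. Compare empty vector, wild type, the codon 26 stop, untagged residues 1 to 25, and a codon 2 stop, which removes the peptide while barely changing the RNA. Keep the native untranslated regions, and check expression by RT-qPCR and, where tagged, by blot.

If the codon 26 stop and untagged fragment rescue but the codon 2 stop doesn't, despite similar RNA levels, the peptide is active and your stop allele isn't null.

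If both stops rescue, try a heavily synonymously recoded ORF. Failure despite making protein points to the RNA. Map the active region by recoding blocks, then test any predicted target pairing with compensatory mutations.

To test for a restart or readthrough, look for in-frame starts after codon 26, including near-cognate ones, and put a frameshift beyond them in the stop allele. Loss of repression supports a protein product. Repeat the FLAG blot with a tricine gel, 0.2 µm membrane and short transfer, including a wild-type dilution series to show how little you could detect.

If even wild type fails despite being expressed, measure the neighboring transcripts and rebuild the deletion without a marker or scar. That also tests for an unrelated mutation in the original strain.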